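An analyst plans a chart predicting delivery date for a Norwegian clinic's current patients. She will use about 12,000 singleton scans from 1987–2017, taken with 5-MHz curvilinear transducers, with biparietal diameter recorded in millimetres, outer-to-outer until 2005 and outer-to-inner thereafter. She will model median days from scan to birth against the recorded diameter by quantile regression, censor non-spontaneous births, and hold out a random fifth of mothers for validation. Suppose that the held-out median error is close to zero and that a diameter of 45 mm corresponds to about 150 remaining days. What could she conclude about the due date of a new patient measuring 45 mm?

I picture the fetus at about 19 weeks, its head widening by roughly 0.45 mm a day. The scan does not change it, but caliper placement changes its recorded size. Outer-to-inner omits one skull wall, roughly 1–2 mm, so today's 45 mm fetus would have measured about 46–47 mm under the earlier convention. It is therefore roughly two to four days further along than an earlier fetus recorded as 45 mm.

I also wonder about gradual changes in scanners and obstetric practice. With transducer frequency unchanged and non-spontaneous births censored, I would expect those to matter less than this definite step. The validation cannot reassure me about the step, because a random fifth contains the same mixture of conventions, allowing opposite errors to cancel.

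I would conclude that 150 days probably puts this patient's due date too late. If about 60 percent of scans used the old convention, the bias is roughly two days, making about 148 days a better provisional median, with actual births spread a week or two either side. The analyst should refit using outer-to-inner scans, or include a term for convention, and validate on the most recent years before using the chart.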